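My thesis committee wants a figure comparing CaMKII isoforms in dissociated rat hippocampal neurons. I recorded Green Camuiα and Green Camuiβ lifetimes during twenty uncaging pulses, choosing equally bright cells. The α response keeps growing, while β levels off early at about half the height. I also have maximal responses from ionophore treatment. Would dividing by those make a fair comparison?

Dividing by the maximum is standard, but it corrects only scale, and your early plateau may be kinetic. Responses build when activity outlasts the interval between pulses, which depends on adjacent subunits phosphorylating one another. The Camui tags seem to compromise β assembly while sparing α, and equal brightness would not reveal that.

Make a sizing experiment your first panel. Transfect separate HEK293 dishes with each sensor and each singly GFP-tagged isoform. Two days later, sonicate, ultracentrifuge and follow GFP fluorescence through a Superose 6 column. Measure how much sensor trails its reference, checking on a denaturing gel that it is uncleaved. Confirm with correlation spectroscopy against a monomer.

In neurons, verify that calmodulin-binding mutants stay silent, and compare β with its T287A mutant. Matching decays would suggest little sustained activity.

If β assembles poorly, coexpress untagged subunits, confirm recovery on the column, and repeat your train before calibrating amplitudes. This repeat matters because lysate may overstate the defect in neurons. Until then, label the figure as a sensor comparison and mention assembly in the legend.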